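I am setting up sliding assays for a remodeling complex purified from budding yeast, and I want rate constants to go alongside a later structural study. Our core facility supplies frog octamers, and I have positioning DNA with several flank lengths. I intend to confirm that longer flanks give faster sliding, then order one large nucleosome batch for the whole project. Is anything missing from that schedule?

Add a comparison of histone species before ordering. A remodeler can sense flank length properly on foreign histones while running over an order of magnitude slower and showing no visible conformational response to nucleotide. Yeast INO80 behaves this way. Whether other remodelers do is uncertain, so measure yours.

Prepare three small batches on one DNA: all frog, all yeast, and yeast H2A, H2B and H3 with frog H4. The third tests whether you can avoid producing the troublesome yeast H4 at scale.

Start with 40 nM enzyme and 10 nM nucleosomes, and confirm that extra enzyme does not increase the rate. If any reaction is too quick to sample, move all three to 10°C. Obtain the rate constant k from y = p + (y0 − p)exp(−kt), where the remodeled fraction y rises from y0 to p.

If the hybrid comes within about twofold of the all-yeast batch, order the hybrid. Otherwise, use all four yeast histones. Use that substrate for the kinetics and for structures with and without nucleotide.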